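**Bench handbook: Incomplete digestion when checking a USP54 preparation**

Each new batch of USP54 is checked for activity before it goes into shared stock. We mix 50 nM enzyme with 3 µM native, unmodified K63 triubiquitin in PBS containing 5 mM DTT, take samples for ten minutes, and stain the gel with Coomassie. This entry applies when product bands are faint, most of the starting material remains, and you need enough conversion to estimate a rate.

Most people would add enzyme or incubate longer, and here that is correct.

1. Check what the reaction contains. FlAsH impairs USP54, so with FlAsH-labeled chains, extra enzyme would mask an artifact. These chains are unmodified and meet stain only after the reaction, so dye cannot be slowing them.
2. Increase USP54 to about 300 nM and sample for up to an hour, because measurable substrate loss is needed for fitting.
3. Fit the uncut fraction to exp(−k_obs·t). Record the enzyme concentration alongside this apparent rate, since the rate depends on it.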